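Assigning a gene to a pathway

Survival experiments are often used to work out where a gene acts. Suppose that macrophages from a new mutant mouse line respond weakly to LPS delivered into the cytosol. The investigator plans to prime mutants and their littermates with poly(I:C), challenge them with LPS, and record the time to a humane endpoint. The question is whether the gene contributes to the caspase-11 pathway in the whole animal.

Resistance locates a gene only when competing explanations have been removed. It is tempting to choose a challenge that most *Casp11*−/− mice survive. Such a challenge may still kill through the combined action of TLR4 and caspase-11, priming notwithstanding, and a TLR4 signaling mutant would then look equally resistant.

The proper dose is the lowest that reliably brings primed *Tlr4*−/− mice to endpoint while leaving *Casp11*−/− mice an advantage. To find it, give both knockouts and wild types 10 mg/kg poly(I:C) intraperitoneally, inject ultrapure LPS in PBS seven hours later, and observe for more than two days. Center the titration on 25 mg/kg, treating this single-colony estimate as provisional. If no dose qualifies, survival cannot answer the question.

Expect to lose roughly three quarters of the *Casp11*−/− animals. The narrower difference calls for adequately sized groups, since easing the challenge would bring back the ambiguity. Finally, test the mutation on a *Tlr4*−/− background. Continued protection supports a role independent of TLR4, although biochemical work must establish where the gene acts.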